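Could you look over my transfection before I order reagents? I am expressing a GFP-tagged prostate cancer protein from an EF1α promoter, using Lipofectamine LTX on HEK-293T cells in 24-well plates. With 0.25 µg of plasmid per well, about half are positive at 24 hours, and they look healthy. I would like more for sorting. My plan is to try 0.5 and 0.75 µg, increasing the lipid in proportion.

Your plan is sensible. Extra plasmid can backfire in lines such as PC-3 that sense DNA strongly, where a deep cut in DNA at fixed lipid may increase the positive fraction. Your cells are HEK-293T, which barely express cGAS, STING or IFI16, so there is little reason to expect that benefit. Run 0.5 and 0.75 µg beside your current dose in triplicate, scaling lipid within the manufacturer's recommended range. Count at 24 and 48 hours, and use whichever condition supplies the most live GFP-positive cells.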